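Dear colleague,

Plasma separation strips are meant to let us measure blood proteins from a small dried sample. For reasons still unknown, recovery is highest right beside the red cells. Move your scissors between one strip and the next, and you can invent a difference between donors.

Fly researchers face something similar when measuring the area held by slow-growing wing cells. It is larger in females, also without explanation, so a treatment tested on a female-rich batch can seem protective. In each case, the portion examined changes and the whole gets the credit. Now consider your plan.

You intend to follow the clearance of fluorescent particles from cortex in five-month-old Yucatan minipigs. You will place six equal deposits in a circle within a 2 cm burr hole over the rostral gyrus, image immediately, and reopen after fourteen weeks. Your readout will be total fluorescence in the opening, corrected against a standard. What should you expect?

Your two totals are comparable only if they include the same territory, because anything excluded later will count as a decline. The rim is your pair of scissors, and the deposits are your batch of flies. I expect you to overestimate clearance, since some particles will simply be hidden.

Experience with these pigs, though only qualitative, tells us where: the remodeling skull covers lateral cortex within 1–3.5 months, while the medial side stays in view. Replace your circle with a front-to-back arrangement in the medial half, away from the sagittal sinus and its veins. Map each deposit against vessels and compare it with itself. If one disappears, extend the opening laterally and look there before calling it cleared.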